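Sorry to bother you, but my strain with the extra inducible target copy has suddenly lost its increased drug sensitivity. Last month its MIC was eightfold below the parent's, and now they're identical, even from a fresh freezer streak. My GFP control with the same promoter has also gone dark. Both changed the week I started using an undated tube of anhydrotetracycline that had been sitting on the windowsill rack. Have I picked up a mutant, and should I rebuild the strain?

You almost certainly don't have a mutant, so don't rebuild. The anhydrotetracycline has most likely degraded, since it is light sensitive and has been sitting by a window. Without induction, your strain should have the parent's MIC and the GFP control should be dark, exactly as you see. A mutation wouldn't explain two separate strains failing in the same week, or the same result from the freezer stock.

Make a new stock from powder, or borrow one that is known to work. A typical stock is 1 to 2 mg/mL in ethanol or DMSO, stored at −20 °C in small, dated aliquots wrapped in foil. Add it to the medium just before use, let agar cool to about 50 °C first, and incubate in the dark. Replace any plates or media made with the old tube.

The quickest check is to split a growing GFP culture three ways, giving it no inducer, the old stock or the new stock at last month's concentration. You should have an answer within a few hours for a fast grower, or a day or two for a slow one. If only the new stock gives fluorescence, discard the old tube and repeat the MIC with the parent and your strain, each with and without inducer. I'd expect the eightfold difference to return.

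If GFP stays dark with fresh inducer, check the dilution arithmetic and anything else the two strains share, such as a new batch of medium, then try a range of inducer concentrations. Only if GFP recovers and the sensitivity doesn't would I test a few separate colonies and sequence the promoter, repressor and extra target copy.

From now on, include a GFP well on each MIC plate so that failed induction is obvious, and repeat any other induced experiments that relied on the windowsill tube.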